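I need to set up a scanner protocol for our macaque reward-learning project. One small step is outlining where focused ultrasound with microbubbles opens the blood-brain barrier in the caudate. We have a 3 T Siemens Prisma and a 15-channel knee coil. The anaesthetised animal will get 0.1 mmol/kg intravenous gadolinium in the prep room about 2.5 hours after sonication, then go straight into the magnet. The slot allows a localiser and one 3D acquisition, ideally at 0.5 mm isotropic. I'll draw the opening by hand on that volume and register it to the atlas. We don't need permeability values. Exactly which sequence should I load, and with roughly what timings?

The gadolinium enters the blood about 2.5 hours after sonication, when the barrier should still be open and the microbubbles are long gone. During transfer and the localiser, a small fraction leaks into the caudate. Much more remains in vessels or enters the choroid plexus and tissues outside the brain. I am therefore looking for faint, developing enhancement while blood is still rich in contrast.

My first instinct is MPRAGE, because its grey-white contrast makes atlas registration easy. But mildly enhanced caudate can then resemble adjacent white matter, and I have no baseline to subtract. Enhanced veins along the ventricle and small perforating vessels could also end up inside my outline. A plain spoiled gradient echo would still leave those vessels bright.

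T1-weighted variable-flip-angle turbo spin echo suppresses much of the flowing blood while retaining signal from gadolinium in stationary tissue. Its flatter background should help me see a weak margin, though labs report mixed results on whether it shows openings better than MPRAGE. Choroid plexus will still enhance, but I can recognise it inside the dark ventricle. Weaker grey-white contrast costs something in registration, though the ventricles and brain outline provide good landmarks for the caudate.

Long echo trains would blur the edge, so I want a modest one. Half-millimetre voxels are demanding on signal, but the close-fitting coil and anaesthesia make an unaccelerated scan reasonable. With 256 by 224 phase encodes, 32 echoes per train and a 700 ms repetition time, that takes about 21 minutes, during which leaked contrast should persist.

I'll load sagittal 3D T1-weighted SPACE at 0.5 mm isotropic, with TR about 700 ms, minimum TE around 15–20 ms, turbo factor 32 and one unaccelerated average. I'll cover roughly 160 × 128 × 112 mm, reading out along the snout, in about 21 minutes. I'm fairly confident this gives the most dependable outline from a single scan.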